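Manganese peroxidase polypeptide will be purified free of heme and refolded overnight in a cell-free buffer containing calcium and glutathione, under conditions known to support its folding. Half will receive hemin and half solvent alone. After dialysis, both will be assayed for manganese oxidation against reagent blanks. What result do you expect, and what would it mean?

Model answer: Comparing an additive with its absence can mislead if something besides the intended feature produces the response. Mast cells, for instance, stain with antibodies whatever their specificity. Likewise, in Aspergillus niger ΔprtT cultures, 5–7.5 g/L soy protein or skim milk can reproduce hemoglobin's boost, although albumin barely does. Results differ between laboratories, so culture work needs that check.

There, however, the fungus makes its own heme. This tube has no other source, and the enzyme cannot turn over without it. Expect activity with hemin and essentially none with solvent. Subtract the blanks and attribute the difference to restored cofactor, with no further protein controls.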